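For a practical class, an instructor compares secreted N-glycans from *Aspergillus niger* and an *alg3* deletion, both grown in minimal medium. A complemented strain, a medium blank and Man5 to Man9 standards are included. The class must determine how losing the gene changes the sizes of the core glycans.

An observable loss equals what the parent makes minus what the mutant still makes. It vanishes if the medium leaves the pathway idle, as with *A. fumigatus* Och1 products, which appear in Sabouraud broth but are undetectable in minimal medium.

This question concerns cores, however, which growing cells assemble in minimal medium too. The parent therefore supplies the necessary reference, and the existing cultures are suitable. Align the traces with the standards, exclude peaks found in the blank, and attribute to *alg3* the size changes that complementation reverses.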